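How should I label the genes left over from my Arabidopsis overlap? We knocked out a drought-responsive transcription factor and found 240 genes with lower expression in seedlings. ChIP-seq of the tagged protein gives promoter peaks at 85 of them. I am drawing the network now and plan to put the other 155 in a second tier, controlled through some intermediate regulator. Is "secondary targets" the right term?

Scan those 155 promoters for the motif first, including just past the transcription start. ChIP can overlook occupied sites, about a third for one yeast factor, often near start sites. Your rate is unknown, so check how many established targets you recovered. Another good ChIP dataset may rescue many genes, although two negatives cannot exclude binding. Label genes with a proximal motif "possibly direct, binding unconfirmed", since motifs also arise by chance. Keep that label until you test them without crosslinking or antibodies, by UV damage footprinting or motif mutation. Only genes lacking both peak and motif belong in your second tier.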